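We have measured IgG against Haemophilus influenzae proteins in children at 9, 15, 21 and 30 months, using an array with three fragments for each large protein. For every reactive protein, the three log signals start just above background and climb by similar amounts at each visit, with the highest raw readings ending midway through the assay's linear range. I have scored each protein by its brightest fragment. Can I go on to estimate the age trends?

Yes, keep your scores. A maximum conceals development when one fragment is already high and stays flat, through saturation or a biological plateau, while the others change below it. Your fragments start low and rise together within the linear range, so the brightest one reports the same change as its companions. Averaging would lower the curves but leave their slopes much the same.

Fit each protein's maximum normalised log signal against age, allowing for repeated samples with a random intercept for each child, and report the trend with its confidence interval.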